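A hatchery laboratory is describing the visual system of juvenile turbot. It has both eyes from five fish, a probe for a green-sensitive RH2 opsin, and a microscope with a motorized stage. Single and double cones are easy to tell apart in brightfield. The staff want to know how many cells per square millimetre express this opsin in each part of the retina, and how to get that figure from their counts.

A labelled cell is counted only if it expresses the opsin, stays attached during hybridization, and takes up the probe. For a double-cone opsin at position x, this gives

L(x) = P(x) × m(x) × s(x) × e(x) / a(x).

Here L is labelled density, P is pair density before hybridization, m is expressing members per pair, s is the fraction retained, e is labelling efficiency, and a is final area divided by initial area.

We want P × m. Using L assumes that s × e / a equals one, but harsh processing appears to remove photoreceptors unevenly. That lowers L and can shift its maximum. More sampling only measures L more precisely, and correcting shrinkage removes only a. We therefore measure m and P separately.

1. Mark orientation on both eyes. Hybridize one retina, and keep the other fixed but unhybridized.
2. Obtain m by comparing fluorescence with brightfield in intact patches throughout the hybridized retina. Missing pairs do not alter this ratio if the survivors are representative.
3. Obtain P from the unhybridized retina, photoreceptor side up. Tally pairs and single cones separately with an optical fractionator at about 200 systematic random sites. Aim for a coefficient of error below 0.1, and sample peaks more finely.
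4. Divide counts by frame area in mm². If virtually every pair has one positive member, the answer is P. Counting both members would double it.
5. For partial expression, regional P × m is an untested extension that assumes mirror-image eyes and truly negative unlabelled cells. Map localized expression directly in several fish, treating densities as probable underestimates.
6. Smooth with a Gaussian kernel matched to grid spacing, and read off the peaks.
7. Check for about two pairs per single cone wherever the mosaic is square.

The cause of the shortfall is unproven, and no general correction exists, so calculate L/P regionally. With m = 1, values below one suggest loss or failed labelling, although shrinkage can hide both.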